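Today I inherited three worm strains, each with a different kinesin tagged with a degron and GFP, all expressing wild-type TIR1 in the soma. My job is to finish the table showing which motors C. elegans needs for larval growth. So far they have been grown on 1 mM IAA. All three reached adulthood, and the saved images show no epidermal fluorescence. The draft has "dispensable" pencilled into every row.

I can't ink those in yet. A target can look dispensable on one auxin and halt growth on the other, however convincing the images are. Each strain, plus the TIR1-only parent, needs four separate treatments: IAA raised to 4 mM, equivalent ethanol, 4 mM K-NAA, and no additive. I'll track 100 or more synchronized larvae per treatment each day until day four, then check gonads. Repeatable arrest on either auxin counts as a requirement if the controls thrive. I'll enter "no requirement detected" only where both give verified depletion and normal development.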